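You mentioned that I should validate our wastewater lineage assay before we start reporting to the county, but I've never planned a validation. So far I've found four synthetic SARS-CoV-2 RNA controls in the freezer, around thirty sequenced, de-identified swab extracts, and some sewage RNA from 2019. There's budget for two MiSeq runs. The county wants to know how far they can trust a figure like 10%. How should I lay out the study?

Build the study around known mixtures in your 2019 sewage RNA, once it tests negative. Quantify the controls, ideally by digital PCR.

On run one, test a minor lineage at 0, 5, 10, 25 and 50%, at about 100, 1,000 and 10,000 total copies per reaction, in triplicate from reverse transcription. With three blanks, that makes 48 libraries.

On run two, change the day and operator and mix recent swab extracts, which add real variation and avoid synthetic fragment breaks. Include twenty replicates at 10% at your typical input, and repeat several first-run mixtures. Add several parent and sublineage pairs, since genomes sharing a neighbor's mutations can bias barcode estimates at any depth. If those miss, fit individual genomes with WEPP or pool those lineages.

Set pass criteria beforehand, then give the county the range of true values consistent with a reported 10%, and the minimum viral load required. State that this excludes sampling, concentration and extraction error.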